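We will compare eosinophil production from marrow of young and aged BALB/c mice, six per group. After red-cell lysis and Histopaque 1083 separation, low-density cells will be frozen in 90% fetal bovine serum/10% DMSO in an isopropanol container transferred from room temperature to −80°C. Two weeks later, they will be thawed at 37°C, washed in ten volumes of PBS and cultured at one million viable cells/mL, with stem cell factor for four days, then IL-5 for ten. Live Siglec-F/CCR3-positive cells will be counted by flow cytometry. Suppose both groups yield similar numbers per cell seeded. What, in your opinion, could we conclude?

Let's start with what the cytometer counts: live cells carrying both Siglec-F and CCR3. Some macrophages and neutrophils can express Siglec-F, but the pair is a good eosinophil marker in marrow cultured with IL-5. Could we just be counting eosinophils present at the start? Density separation depletes mature granulocytes, they tolerate freezing poorly, and survivors then face four days without added IL-5. If no new production occurred, we would see few double-positive cells at day 14, so a substantial yield reflects differentiation in culture.

Next we ask whether freezing could destroy the progenitors and flatten a real difference. Cooling at roughly one degree per minute in serum with 10% DMSO, followed by rapid thawing and washing, generally preserves haematopoietic progenitors well, and two weeks at −80°C is short storage. We will lose some cells, but we seed by viable count and treat both groups alike. To hide an age effect, freezing would have to nearly abolish production, which we would see, or selectively harm the more productive group by about enough to cancel its advantage. We have no particular reason to expect either.

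Then we look at the denominator. Yield per seeded cell combines progenitor frequency, expansion and survival. Aged marrow could contain more myeloid progenitors that each produce fewer cells, for example. That limits what we can say about mechanism, but the net output remains a valid measurement.

We can reasonably conclude that cryopreserved low-density marrow cells from young and aged BALB/c mice have similar capacity to generate eosinophils per viable cell seeded under these conditions, within the precision of the comparison. Freezing is unlikely to explain that result. We would need separate measurements to claim equal eosinophil function or equal production in the living mouse, where marrow cellularity, stroma and IL-5 supply also matter.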